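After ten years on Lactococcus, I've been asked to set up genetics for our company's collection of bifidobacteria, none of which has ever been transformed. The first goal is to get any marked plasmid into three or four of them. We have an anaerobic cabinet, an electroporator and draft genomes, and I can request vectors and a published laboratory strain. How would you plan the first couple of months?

I'd get a published strain working first, then screen eight to ten of yours and pursue the easiest. Expect restriction to be the main barrier.

1. In weeks one and two, request B. breve UCC2003 and shuttle vectors with different bifidobacterial replicons, such as pAM5 and pPKCm, checking commercial-use terms. Measure antibiotic susceptibility, since tet(W) is common, and favor genomes with few restriction systems according to REBASE.
2. In weeks three and four, establish the control. Grow it in MRS with 0.05% cysteine to an OD600 of about 0.5, then wash in ice-cold 0.5 M sucrose with 1 mM ammonium citrate, pH 6. Start at 2 kV, 25 µF and 200 ohms in 2 mm cuvettes. Recover anaerobically for three hours in prewarmed, reduced medium, and select for two to three days.
3. In weeks five and six, screen your strains with about 1 µg of each vector from dam/dcm-negative E. coli, with an ordinary E. coli prep for comparison, always including no-DNA controls. Restreak colonies and confirm both plasmid and strain identity. Don't count on passage through UCC2003 or another bifidobacterium for protection. Methylation differs even within a species, and a mismatched pattern can do worse than none. How often is unclear, so use such a donor only if the methylomes match or its DNA beats unmethylated plasmid in your recipient.
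4. In weeks seven and eight, vary the growth sugar, glycine and voltage for the failures. Get methylomes for priority strains, then remove the recognized sites from the vector or express their methyltransferases in E. coli.

If important strains still resist, try conjugation from E. coli. Leave B. animalis subsp. lactis until last, as it is notoriously difficult.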